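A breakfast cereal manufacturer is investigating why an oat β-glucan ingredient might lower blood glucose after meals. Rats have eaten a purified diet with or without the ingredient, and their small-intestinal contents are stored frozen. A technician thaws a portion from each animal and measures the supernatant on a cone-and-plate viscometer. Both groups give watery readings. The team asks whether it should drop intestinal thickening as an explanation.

**1. Do these readings rule out thickening?**

They do not. A freeze and a gentle thaw can leave practically no sign of β-glucan's viscosity, possibly because the polymer no longer dissolves properly. Heating can bring out a difference of severalfold or far more.

**2. How should the remaining material be tested?**

Thaw it, mix it and centrifuge it at 12,000 × g for 10 minutes. Keep part of each supernatant as it is, and incubate the remainder, sealed, for 10 minutes at 80°C. After mixing and cooling, measure the pair at equal temperature and shear rate, and record both. Rats without the ingredient need the same sample treatment, as heat raises baseline viscosity too. The ingredient's effect equals the heated oat value minus the heated control value.

**3. Would a large difference establish what happened in the rats?**

It would show only that their digesta retain the capacity to thicken. Support for this approach is slim and comes from pig digesta. The team should measure newly collected, unheated rat contents for physiological values.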